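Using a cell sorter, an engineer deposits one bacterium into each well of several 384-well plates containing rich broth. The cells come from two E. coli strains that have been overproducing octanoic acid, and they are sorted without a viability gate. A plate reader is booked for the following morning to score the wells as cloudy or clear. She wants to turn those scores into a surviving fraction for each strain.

A well turns cloudy only if its cell can regrow and has had enough time to do so. Call the first probability p. Among cells that can regrow, let G(t) be the probability that recovery and growth to the detection threshold are complete by time t. With W seeded wells, we expect

positive wells / W = p × G(t).

One reading cannot separate these two factors. Product stress can delay regrowth for days, and by different amounts in similar strains, so the strain with fewer cloudy wells tomorrow could have the much larger p. Sorting more wells only measures the same product more precisely.

Waiting solves this because G(t) rises toward one. She should limit evaporation, include uninoculated wells to detect contamination, and reread the same plates daily. Once each strain has gained no positive wells on two successive days, positive wells divided by W estimates p.

She should reserve at least five days. That allowance comes from sparse evidence on agar, so her own curves must confirm when recovery in broth is finished.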